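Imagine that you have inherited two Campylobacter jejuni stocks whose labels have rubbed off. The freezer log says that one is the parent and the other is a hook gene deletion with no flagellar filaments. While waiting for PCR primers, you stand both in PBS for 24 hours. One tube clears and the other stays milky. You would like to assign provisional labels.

Can we trust what we see? Ask first what size of defect we need to detect. The liquid becomes a worry when a mutant keeps some of its flagella, as a metabolic mutant might. Such cells can settle just like the parent in PBS or plain broth. For them, you would try Mueller-Hinton broth with 0.002% Tween-20 and read at 24 hours, though that recipe has not been widely tested.

Now look at the freezer log. Our mutant has no filaments whatsoever. We are distinguishing flagellated cells from bare ones, and PBS is generally quite good enough for that. There is no reason to start again with detergent.

So take the ordinary reading. The tube that cleared is provisionally the parent, and the milky one is the deletion. If you want a number for your notebook, measure OD600 at the top when you set up and a day later, divide the drop by the starting value, and multiply by one hundred. Write your labels, and confirm the genotypes when the primers arrive.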